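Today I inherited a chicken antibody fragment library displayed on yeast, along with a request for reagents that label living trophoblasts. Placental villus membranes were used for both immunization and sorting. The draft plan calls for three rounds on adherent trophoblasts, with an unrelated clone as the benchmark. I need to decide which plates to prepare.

Following this draft, I could mistake matrix binders for trophoblast binders. Villus membranes can carry matrix, and cultures make it, so either kind would beat the benchmark. Collagen plates would miss most matrix antigens.

I need plates of trophoblast-made matrix, decellularized without enzymes. Every round, from the very first, will start there, with only unbound yeast moving onto live cells. Since the approach is lightly tested, I will measure recovered over applied yeast on both surfaces and pick clones only when cell recovery clearly exceeds matrix recovery and the benchmark.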